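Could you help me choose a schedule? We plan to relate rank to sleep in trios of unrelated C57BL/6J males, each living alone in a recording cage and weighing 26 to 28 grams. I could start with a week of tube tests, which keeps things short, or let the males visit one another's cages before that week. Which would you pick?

Under your first schedule, the test would be the animals' entire shared history. It would have to produce the order that it reports, and a few seconds of pushing probably can't do that reliably. Your trios could keep reshuffling all week, blurring any real link between rank and sleep.

I'd pick the visits, because stable hierarchies can emerge after home-cage encounters where a week of tube contests leaves strangers unsettled. Make each male host each rival once, for 30 to 60 minutes in dim red light, giving six sessions per trio. Expect the relatively defensive males to rank lower, and don't go by attacks or weight.

Follow with at least seven daily tournaments of two round robins each. The effect isn't consistent between laboratories, so compare your reversal rate with simulated random contests, and record sleep only after ranks hold for four successive round robins.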